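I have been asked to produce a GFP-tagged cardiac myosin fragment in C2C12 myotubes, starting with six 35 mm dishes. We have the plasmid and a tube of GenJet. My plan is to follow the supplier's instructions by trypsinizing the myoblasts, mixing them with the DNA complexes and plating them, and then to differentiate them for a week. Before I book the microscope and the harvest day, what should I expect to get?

If I do it that way, I should expect little protein. Transfecting these cells in suspension with this polymer can impair differentiation, leaving many rounded cells and a few small, dim myotubes. The poor differentiation has only been judged by eye, and its cause is unknown. The polymer may stress detached cells, or replating alone may leave too few healthy neighbors to fuse. Plating two-thirds more cells won't rescue it.

Transfecting the cells while they are attached gives much better expression and costs almost nothing extra, so I will rewrite the plan.

1. I will grow the myoblasts to about 95% confluence and leave them in their dishes.
2. For each dish, I will mix 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM and wait 15 minutes at room temperature.
3. I will replace the culture medium with a separate 200 µL of serum-free DMEM, add the complexes, and incubate for 20 minutes at 37 °C. I need the whole 400 µL. The complexes alone give lower expression, probably because they cover the cells poorly.
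4. I will add 2 mL warm growth medium and incubate for 3.5 hours.
5. After a DPBS rinse, I will switch to DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic, and change it daily.
6. I will harvest on day 7, around when myosin fragment expression begins to level off.

I can expect roughly a quarter less protein than optimized JetPrime transfection would give, at under a third of the reagent cost per unit of protein. Doubling the dose or the exposure brings no clear gain, so I won't bother with either. I will seed the six dishes now and transfect them in place once they are nearly confluent.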